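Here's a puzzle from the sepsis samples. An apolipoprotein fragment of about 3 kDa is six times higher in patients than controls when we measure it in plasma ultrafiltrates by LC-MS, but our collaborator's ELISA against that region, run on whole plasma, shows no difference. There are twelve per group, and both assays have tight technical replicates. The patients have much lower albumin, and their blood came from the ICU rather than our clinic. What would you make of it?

My best bet is that both assays are right and are measuring different things. The ELISA probably sees the intact apolipoprotein as well as the fragment, so a sixfold rise in a minor fragment would be invisible. That leaves the question of why your ultrafiltrates contain more, and I'd consider these in order.

1. More of the fragment may be free. Ultrafiltration discards whatever is bound to albumin or lipoproteins, and both fall in sepsis. A drop from 99% to 94% bound would give your sixfold with no change in total. Spike a heavy-labelled version into plasma from each group, equilibrate, filter and compare recovery. If patients give higher recovery, dissociate the complexes before filtering. Urea alone may leave peptides behind, so try 6 M urea with 0.05% RapiGest or 0.1% TFA, and use the spike to check whether either helps in plasma.

2. It may form after collection. ICU blood often waits longer, and line draws can contain heparin, which also releases lipases when given to the patient. Compare tube types and processing times, then hold split blood from a few patients and controls for 0, 1 and 4 hours before spinning. If the fragment climbs, use EDTA tubes spun and frozen within 30 minutes at both sites.

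3. There may really be more in circulation, through increased proteolysis or reduced renal clearance, which matters at 3 kDa. Plot it against creatinine and albumin within the patients, and look for complementary fragments as evidence of cleavage.

4. Ion suppression may differ between groups, which tight replicates won't reveal. Heavy peptide added after filtration will show and correct that.

I'd start by remeasuring about six per group, with heavy standard added to the plasma first and a denaturing extraction as above. If the difference disappears, binding, recovery or ion suppression explains it. If it persists, the total is higher, and handling and kidney function come next. Also ask your collaborator to test synthetic fragment and intact protein separately, since the ELISA may not detect the fragment at all.

Before calling it a sepsis marker, you'll need non-septic ICU controls collected the same way.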